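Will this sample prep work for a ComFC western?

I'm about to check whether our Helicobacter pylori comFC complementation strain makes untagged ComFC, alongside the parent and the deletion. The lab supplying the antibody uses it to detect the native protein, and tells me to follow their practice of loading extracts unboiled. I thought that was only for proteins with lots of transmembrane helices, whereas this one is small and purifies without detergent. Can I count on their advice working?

Yes, for detecting native ComFC with the antibody known to work this way. Boil the extract and the protein is undetectable. Leave it unboiled and you get a specific, though weak, band. With your usual preparation, even the parent would look like a deletion, and you might blame the antibody or rebuild a perfectly good strain. Whether your complemented strain actually makes the protein is what the blot will then test.

The rule about transmembrane helices is too narrow, and ComFC is the counterexample. The mechanism hasn't been worked out. Heat could be clumping the protein or wrecking a shape the antibody binds, but the fix is the same regardless.

Make all three extracts on ice with protease inhibitors, and match their protein concentrations. Get the tank ready before adding SDS sample buffer, then mix and load without delay. The hurry matters because you are giving up the heat that normally disables proteases. Transfer and probe as the supplying lab recommends.

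Read the parent and deletion lanes first. ComFC is the band found only in the former, even if it sits a little away from its predicted size, as unboiled proteins sometimes do. Then look for that band in the complemented strain.

If the parent shows nothing, the blot can't judge your construct. Add known amounts of folded, purified ComFC to unboiled deletion extract and see how much your setup needs to give a signal.

If you ever move to another antibody or a homologue, you are outside what has been shown. In that case, divide wild-type and deletion samples in sample buffer, boil one portion of each, and run equal amounts on the same gel. Stay unboiled if heat reduces the specific band, and boil if the band holds up or improves.

For this week's blot, do as the lab says and load all three strains unboiled.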